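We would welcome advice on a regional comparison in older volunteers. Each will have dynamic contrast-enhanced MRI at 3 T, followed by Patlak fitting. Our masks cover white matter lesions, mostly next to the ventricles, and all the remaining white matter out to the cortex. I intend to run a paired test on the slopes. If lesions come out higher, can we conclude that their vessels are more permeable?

Your two masks lie at different depths. In the general elderly population at 3 T, both the slope and fractional plasma volume (vp) climb towards the ventricles, so your comparison mixes location with lesion status. Redraw the reference in normal-appearing tissue at a similar depth to the lesions.

Next, read vp from the intercepts. It often rises with the slope in lesions, but labs disagree, and in patients with small vessel disease it can be lower there. See which holds for your volunteers.

Then estimate the lesion difference in slope twice, using one repeated-measures model with and without regional vp. Preserve the within-person pairing both times, and look at how far the estimate moves. That shows how much your conclusion relies on adjustment.

Even a difference that survives would not prove higher permeability, and one that disappears would not exclude it. The slope depends on vessel surface too, whereas vp measures volume. Unless you obtain a separate surface estimate, present vp and both contrasts, and claim only a difference in leakage per tissue volume.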